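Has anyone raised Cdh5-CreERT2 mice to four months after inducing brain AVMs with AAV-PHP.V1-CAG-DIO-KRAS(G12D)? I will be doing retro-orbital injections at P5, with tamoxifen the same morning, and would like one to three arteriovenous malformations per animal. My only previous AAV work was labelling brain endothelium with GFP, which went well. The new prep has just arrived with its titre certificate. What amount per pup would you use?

Most people scale down their labelling dose to something like 1×10⁹ genome copies, but labelling aims for coverage, and that amount still produces almost 60 AVMs per brain with poorer survival. You want only rare initiating events, so let your target count set the amount. At around 1.6×10⁷ copies per lesion, **3×10⁷ per pup** yields about two, and the mice can reach adulthood. The supporting data are limited and preps differ, so first try 1×10⁷, 3×10⁷ and 1×10⁸, counting lesions across whole brains and checking survival to four months.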